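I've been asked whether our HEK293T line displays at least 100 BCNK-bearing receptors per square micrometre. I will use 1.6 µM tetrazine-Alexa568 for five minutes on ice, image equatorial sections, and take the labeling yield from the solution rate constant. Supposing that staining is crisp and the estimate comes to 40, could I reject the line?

My yield would come from a different setting, and so would assume that setting's ease of reaction. I'm reminded of BaEV-coated vectors, whose ordinary titres overpredict delivery to cells missing the better receptor. If my yield is similarly inflated, I could discard an adequate line.

Live-cell labeling can slow abruptly after a one- to two-minute burst and reach only about 20%, however crisp it looks. My 40 could mean 100–200. Other labs' experience is mixed, so I must measure it. Extra time or warmth would gain little, and extra dye risks the cells. I'll stain a cytoplasmic eGFP fusion identically, calibrate both brightnesses, divide its eGFP count by 0.8, and correct my density with the resulting dye-to-receptor ratio.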